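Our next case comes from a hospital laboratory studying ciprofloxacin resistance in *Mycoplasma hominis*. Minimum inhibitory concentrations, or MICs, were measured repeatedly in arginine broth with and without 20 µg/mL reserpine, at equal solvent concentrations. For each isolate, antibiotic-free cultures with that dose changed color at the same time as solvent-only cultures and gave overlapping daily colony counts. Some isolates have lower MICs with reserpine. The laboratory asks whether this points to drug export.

When would you distrust such a result? You would distrust it when the pump inhibitor slows the organism by itself. The color reports metabolism, so a delayed culture can look as though the antibiotic has stopped it. That is the difficulty in *Mycoplasma hyopneumoniae*, where 20 µg/mL reserpine inhibits growth and you would start at 5 µg/mL instead.

Now look at the cultures without antibiotic. These very isolates, in this medium and at this dose, changed color on schedule and multiplied normally. The cause of that error is absent. We can use the plates as they stand, and there is no reason to repeat them at a lower dose, which might block the pumps less completely.

So we proceed in the ordinary way. First, take each MIC as the lowest ciprofloxacin concentration that prevents the color change when the growth control turns. Remember that this species breaks down arginine, so the broth becomes alkaline.

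Second, for each isolate, divide the MIC without reserpine by the MIC with reserpine. Two doubling dilutions correspond to a ratio of four, which is the conventional threshold. A single dilution lies within the normal variation of the assay.

Third, look across the repeats. Where the ratio is consistently four or greater, report evidence of reserpine-sensitive efflux.

Fourth, set that result beside the target sequences, which for a fluoroquinolone means the gyrase and topoisomerase IV genes. An isolate can have both an altered target and an active pump, and it may then remain resistant even after its MIC falls.

Finally, word the conclusion with the usual care. Reserpine acts on several transporter families, so you have not identified a particular pump. Nor does it block every pump, so an isolate that fails to shift may still export the drug. For those that meet the threshold, the laboratory's reading is sound, and the data support efflux.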